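Some cells lining the small veins of a mouse lung light up with Aplnr-CreER, a label used for capillaries. So do some artery cells. Collect everything that glows, and you have a mixture that passes for pure capillary cells.

The astrocyte tool Aldh1l1-CreERT2 similarly overreaches, deleting genes in the Schwann cells of tongue nerves, so that those nerves make a false "untouched" control. Each tool is known by its most familiar target, which hides its other ones.

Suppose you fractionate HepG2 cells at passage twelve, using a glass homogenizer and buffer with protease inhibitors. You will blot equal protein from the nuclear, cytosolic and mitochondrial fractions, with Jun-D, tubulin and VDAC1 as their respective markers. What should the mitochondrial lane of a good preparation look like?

Expecting a blank for the nuclear marker assumes that its familiar home is its only home. Where that is untrue, outside signal is booked to the familiar source. Jun-D is our label, nuclei are our capillaries or astrocytes, and mitochondria are our supposedly untouched nerves. A good preparation would be condemned as contaminated.

Expect enriched VDAC1, faint tubulin and a Jun-D band, possibly stronger than the cytosolic one. Jun-D and c-Jun are both present in HepG2 mitochondria, and there is no established baseline to subtract. Judge nuclear carryover as follows.

1. Load 15–20 µg per fraction, retain the dye front, and transfer to a 0.2 µm membrane.
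2. Probe for histone H3, and confirm a strong nuclear band near 17 kDa.
3. Accept mitochondrial H3 that is undetectable or barely visible on long exposure, regardless of Jun-D.
4. If H3 is clear, repeat the 720 × g, 7-minute spin or homogenize more gently.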